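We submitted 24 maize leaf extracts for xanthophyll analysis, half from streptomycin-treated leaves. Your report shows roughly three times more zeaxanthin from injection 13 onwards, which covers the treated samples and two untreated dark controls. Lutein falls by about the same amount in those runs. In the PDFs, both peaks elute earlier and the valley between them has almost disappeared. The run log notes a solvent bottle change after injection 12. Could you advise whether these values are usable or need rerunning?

These need rerunning, so please don't use the individual lutein or zeaxanthin values from injection 13 onwards. The peaks have almost certainly merged enough for some lutein to be counted as zeaxanthin. That explains the matching gain and loss, and the rise in untreated dark controls. The earlier elution points to a composition difference in the replacement solvent, or less likely to air or incomplete equilibration after the change.

The rerun should go as follows:

- Remake the mobile phase, purge the lines and equilibrate with 10 to 20 column volumes.
- Confirm separation with a lutein and zeaxanthin mixture, aiming for resolution of at least 1.5. If it fails, check pump proportioning, column temperature and the guard column.
- Reinject one early sample and both affected dark controls, whose zeaxanthin should drop back.
- Run all 24 in random order, with a check standard every six to eight injections, because treatment was confounded with run order.

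Injections 1 to 12 are probably sound. Lutein plus zeaxanthin remains usable as an approximate total in the later runs, but reintegration won't reliably separate them, and no streptomycin effect can be inferred yet.

Please keep any remaining extract tightly capped in the dark at −80°C. If there is too little, use frozen reserve tissue or repeat the treatment.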